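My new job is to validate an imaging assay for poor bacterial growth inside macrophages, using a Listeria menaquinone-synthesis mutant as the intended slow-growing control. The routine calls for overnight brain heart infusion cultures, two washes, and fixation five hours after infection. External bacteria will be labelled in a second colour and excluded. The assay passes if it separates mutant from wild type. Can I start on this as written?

The usual worry is counting bacteria stuck outside the cells, but the second colour deals with that.

What bothers me is expecting a defect to show so soon after a change of surroundings. Cells behave partly according to where they have just been. In yeast, one promoter is strong in cultures raised on ethanol but weak in those that reach ethanol by running out of glucose, possibly because protein synthesis is then limited.

Here the preceding broth probably leaves my control with usable menaquinone. Although feeble in the flask, such mutants multiply normally in macrophages for several hours. I might reject a sound assay, or decide that the pathway doesn't matter there.

I need to run that supply down first. I'll grow mutant and parent in defined medium at about 25 ng/ml menaquinone, confirm viability, and keep well-supplemented cultures for comparison. Then I'll measure intracellular doublings by plating, with and without menaquinone restored. I'll adopt the depleted mutant as my control only if it lags and the add-back rescues it.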